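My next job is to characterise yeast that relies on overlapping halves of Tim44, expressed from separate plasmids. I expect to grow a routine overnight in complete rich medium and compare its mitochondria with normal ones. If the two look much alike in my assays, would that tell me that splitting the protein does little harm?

I could not conclude that yet. One nonselective night can be enough for full-length Tim44 to reappear, and it would satisfy the cells' needs while potentially hiding the defect. I need both markers under selection at every stage. I will copy the conditions that leave intact protein undetectable in mitochondria: selective glucose medium, 30°C and log-phase harvest. Selection is probably what matters, though that is unproven. Each preparation gets blotted beside a full-length control with antibodies that see both halves and the whole protein. I will interpret only split samples lacking the intact band.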